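One assay in virology is meant to show how much the core of a non-replicating HIV particle needs a stabilising molecule, IP6. You open the particles with a peptide and measure DNA synthesis. With little peptide, synthesis continues without added IP6, possibly because leftover membrane supports the core.

Pharmacologists meet something similar with drugs that destroy a protein by recruiting two enzymes. A version unable to recruit one can work as well as the original, probably because more of it accumulates in cells and uses the other. In both cases, a substitute seems to hide the loss.

Now consider a fungus.

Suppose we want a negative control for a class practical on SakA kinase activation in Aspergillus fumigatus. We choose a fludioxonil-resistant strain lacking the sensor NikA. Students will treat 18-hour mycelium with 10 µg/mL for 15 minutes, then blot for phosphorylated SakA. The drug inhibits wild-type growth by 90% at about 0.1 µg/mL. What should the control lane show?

Again we take something away and watch only the final product, which any alternative route could supply. NikA corresponds to IP6 or the lost enzyme, and phosphorylation to the activity that persists. Expect the band to strengthen, and your students to decide, wrongly, that NikA hardly matters.

The analogy can't tell you which way to move the dose. The virologist needs more peptide, whereas we need less drug. This resistant mutant stays unresponsive at 1 and 10 times the growth-inhibiting concentration, but responds at 100 times, by a route nobody has identified. So rehearse with both strains at 0, 0.1, 1 and 10 µg/mL. Compare each with its own vehicle lane, since the mutant's resting band is already raised, and give the class the lowest dose that clearly activates wild type.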